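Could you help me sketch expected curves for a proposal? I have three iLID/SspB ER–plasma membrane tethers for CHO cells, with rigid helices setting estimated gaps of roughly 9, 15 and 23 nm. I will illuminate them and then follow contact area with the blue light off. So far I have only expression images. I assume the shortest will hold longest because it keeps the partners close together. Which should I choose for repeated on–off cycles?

Longer rigid tethers make contacts that form faster, grow larger, dissolve more slowly and plateau higher, so local-concentration reasoning reverses the true order. Draw the 23 nm curve rising first, falling last and finishing highest, even when normalized. Choose the shortest for cycling, provided any proteins you study can still enter its narrow gap.

Few lengths have been tested, so measure the differences at matched expression and illumination. Fit recovery as A(t) = P + (A_peak − P)exp(−k_off·t), with the plateau P free. Allow many minutes, and confirm baseline before each pulse.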